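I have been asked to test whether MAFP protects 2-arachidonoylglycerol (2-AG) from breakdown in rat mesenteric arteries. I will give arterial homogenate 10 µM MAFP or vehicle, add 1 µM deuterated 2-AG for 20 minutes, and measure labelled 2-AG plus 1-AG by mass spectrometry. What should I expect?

Isomerisation to 1-AG is the obvious worry, but I am counting both isomers.

The generous inhibitor dose gives me more pause, because a drug with a second action can have that action mistaken for its first. This requires both to influence the measurement. On a myograph they can, since MAFP above 30 nM reportedly relaxes contracted arteries by itself, for unknown reasons, mimicking a stronger 2-AG response. That is why tension experiments use just 30 nM for 40 minutes.

But a homogenate has no tone to lose, and I am measuring molecules. The ceiling set by relaxation does not apply, so I will keep 10 µM and run the 20-minute incubation as planned. I expect little labelled lipid to survive with vehicle, and much more with MAFP.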